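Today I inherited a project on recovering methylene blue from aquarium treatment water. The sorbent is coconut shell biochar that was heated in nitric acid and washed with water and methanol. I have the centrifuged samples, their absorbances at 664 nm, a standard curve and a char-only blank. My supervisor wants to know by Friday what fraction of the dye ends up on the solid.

I can trust 664 nm only if the leftover dye still has its normal spectrum. Nitric-treated char can leak fragments after all that washing, and they seem to bind some dyes, red-shifting them about 35 nm. I would then credit the solid with dye that is still dissolved. My blank holds no dye, so it cannot capture that effect. I don't know whether this particular pairing is affected, so I need spectra first.

I'll make leachate in dye-free tank water at the same dose, time and pH, spin it and look for browning. Then I'll scan it alongside the samples and a dye-only control, subtract it from the samples, and compare peak positions and shapes. I'll also compare blank-corrected standards in leachate with standards in tank water.

If all match within replicate scatter, I'll calculate 100 × (C0 − Cf)/C0 from control and leftover concentrations. If the band shifts, Friday's report will describe that and the leaching, without a percentage. Getting one would take something like a validated extraction of the solid.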